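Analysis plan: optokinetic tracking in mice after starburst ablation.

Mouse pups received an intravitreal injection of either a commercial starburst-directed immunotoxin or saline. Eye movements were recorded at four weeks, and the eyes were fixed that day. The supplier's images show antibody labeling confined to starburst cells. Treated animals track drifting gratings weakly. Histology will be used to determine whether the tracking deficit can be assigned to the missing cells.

The customary validation counts starburst cells, nearby amacrine cells and ganglion cells, which leaves damage in other layers unseen. A conjugate that stains selectively can still kill horizontal cells as heavily as its target, even when photoreceptors look healthy. Evidence for this is limited and comes from young ferrets, so we will check our mice directly.

We will cut vertical sections at matched eccentricities and stain for ChAT, calbindin and Brn3a, measuring thickness with DAPI. Control sections will first establish what calbindin labels. Horizontal cells, at the outer edge of the inner nuclear layer, will be tallied apart from other labeled cells.

For every class, we will calculate loss as 1 − (treated density / control density), in cells per millimeter with mice as replicates, and compare it with starburst loss. A nonsignificant reduction will not be called sparing. Unexpected losses will be confirmed with a second marker.

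If another class is substantially depleted, we will report weak tracking as a treatment effect, with the starburst contribution awaiting a more selective manipulation.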